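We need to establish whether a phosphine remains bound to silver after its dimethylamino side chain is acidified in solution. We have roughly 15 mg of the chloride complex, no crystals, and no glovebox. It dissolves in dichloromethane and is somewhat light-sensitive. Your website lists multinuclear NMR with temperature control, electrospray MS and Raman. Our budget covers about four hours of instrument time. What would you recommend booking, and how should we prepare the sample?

Book variable-temperature phosphorus NMR for about three and a half hours, and keep the remainder for electrospray MS. Silver-phosphorus coupling is direct evidence of a bond in solution, whereas ions can rearrange during electrospray and Raman would be hard to interpret. You don't need crystals or a glovebox.

Acidify with cold HCl, because the acid can decide the result. Triflic acid, and probably HBF₄, can strip silver out as AgCl even when cold. Extra chloride appears to keep it bound as a soluble P–AgCl₂⁻ zwitterion, so your conclusion will apply to that form.

Dissolve 5 mg in 0.6 mL of CD₂Cl₂ just before the session, in a foil-wrapped tube with a septum cap, and save the rest. Bring 4 M HCl in dioxane, freshly diluted in the same solvent so that one equivalent per amine is about 20 to 50 µL. If you have free ligand, bring that too, as an acidified sample is your best control.

Record proton and proton-decoupled phosphorus spectra at 25 °C and −70 °C. Then add the acid in a dry ice bath, mix, transfer cold and repeat at −70 °C. Try 128 to 256 scans with a two-second delay, and allow ten minutes for each temperature to settle. A downfield shift of the N-methyl signal and a new NH signal will confirm protonation.

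Bound phosphine usually gives two concentric doublets from silver-107 and silver-109, with couplings of several hundred hertz in a ratio of 1 to 1.15, though they may merge into one broad doublet. A featureless line is inconclusive, so try −60 and then −50 °C to resolve it. Warmer samples may decompose, and your ligand's limit could differ. A sharp cold singlet matching the acidified ligand indicates release. Run a proton-coupled spectrum as well, because protonation at phosphorus gives a doublet of roughly 500 Hz that mimics silver coupling but disappears on decoupling.

Keep any precipitate, as it could be either silver chloride or your protonated complex. The complex may dissolve in CD₃CN and show a phosphorus signal, while silver chloride will remain and darken in light. For MS, dilute a filtered drop to about 10 µM in acetonitrile, use gentle source conditions, and treat the result as supporting evidence only, since the sample will have warmed.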